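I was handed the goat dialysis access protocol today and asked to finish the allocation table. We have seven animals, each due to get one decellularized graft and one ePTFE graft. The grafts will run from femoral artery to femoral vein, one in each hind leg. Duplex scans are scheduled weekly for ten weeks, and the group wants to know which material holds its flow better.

Is there any reason to avoid two shunts per goat? In the neck there would be, since both jugular outflows can narrow within a month or so and cause brain edema. I would then graft only one side. Experience with that is inconsistent, so I'd verify it with jugular scans if we ever moved there.

These shunts empty into leg veins, though, and the head keeps its normal drainage. I'll keep the pairs, randomize which leg gets which material, watch the limbs as usual and compare flow within each goat.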